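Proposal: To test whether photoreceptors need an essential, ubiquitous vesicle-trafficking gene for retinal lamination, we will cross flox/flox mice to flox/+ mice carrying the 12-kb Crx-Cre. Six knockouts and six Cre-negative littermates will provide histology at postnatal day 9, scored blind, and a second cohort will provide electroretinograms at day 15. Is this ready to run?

Review: The proposal equates being marked with belonging to one population. That equation can fail at another stage or in another tissue, where something else carries the mark. In nematodes fed a fluorescent fatty acid, bright spots usually mean gut granules, yet in newly dormant daf-2 larvae they are mostly fat droplets.

Here the mark is Cre activity, which in this line extends to retinal pigment epithelium (RPE) and brain. Both need your gene, so you could wrongly conclude that photoreceptors require it for lamination. When both cytosolic HSP90s are deleted, this driver gives whorled retinas and sick, stunted pups, whereas BAC-Crx-Cre blocks outer segments with layering and growth intact. The evidence is limited to that pair, and the RPE's role is unproven. Electroretinograms won't warn you, since both drivers impair them.

Please substitute the 219-kb BAC-Crx-Cre before starting, and confirm the construct with the supplier. Cross it to a tdTomato reporter, which should label photoreceptors and spare RPE, and inspect bipolar cells too. Keep the day 9 histology, adding stained sections to confirm protein loss.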